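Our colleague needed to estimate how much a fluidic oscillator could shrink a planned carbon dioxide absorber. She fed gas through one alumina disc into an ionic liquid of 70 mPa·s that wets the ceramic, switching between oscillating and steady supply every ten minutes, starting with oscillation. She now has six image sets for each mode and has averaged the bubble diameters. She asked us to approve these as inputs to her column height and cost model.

Remeasure the steady diameter before sizing the column, because every control followed oscillation. In viscous, wetting liquids, oscillation can leave steady bubbles roughly a quarter to nearly half smaller, for half an hour or possibly until the disc dries. Her model would probably undervalue the oscillator. She should clean and dry the cell and disc, refill, finish all steady recordings, and only then oscillate at matched outlet flow. Those two size distributions belong in the model. Evidence for this memory is limited, so she should check it against the new baseline instead of applying a correction factor.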